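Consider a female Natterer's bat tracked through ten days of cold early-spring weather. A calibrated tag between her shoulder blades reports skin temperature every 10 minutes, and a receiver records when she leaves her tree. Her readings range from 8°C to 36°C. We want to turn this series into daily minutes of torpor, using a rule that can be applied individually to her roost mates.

The usual rule subtracts a margin from the modal or pre-emergence temperature, but neither is necessarily warm. Prolonged torpor piles readings at the cold end, taking the mode with them, and skin can remain cool at takeoff.

Think of her record as a mixture of cold readings and a warm fraction, w. Once sorted, the warm readings occupy the top w of the list, whenever they occurred. A quantile q therefore lands among them when w > 1 − q. Choosing q = 0.8 avoids relying on a few extreme values and requires w > 0.2. We pool all ten days because w may be zero on any one.

Allowing for ordinary variation in warm skin gives:

Cutoff = her 80th percentile − 3°C.

Runs of at least two lower readings are then summed daily.

Nothing guarantees w > 0.2, so confirm on her plotted trace that the percentile reaches the warm spells. Otherwise, her totals are lower bounds. Neither constant follows from physiology, so test a higher quantile and other margins.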